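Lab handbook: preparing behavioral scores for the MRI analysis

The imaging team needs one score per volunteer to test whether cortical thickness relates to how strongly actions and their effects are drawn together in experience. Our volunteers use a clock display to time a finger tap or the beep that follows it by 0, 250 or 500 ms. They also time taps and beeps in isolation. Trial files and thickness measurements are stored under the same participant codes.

Establish which model explains each volunteer's trials before releasing any score. Someone who reports the wrong event with probability p shifts both means inward by roughly p times the delay d. A brain correlate of the usual baseline-corrected score could therefore be a correlate of making mistakes.

1. Decide beforehand to run the MRI analysis with and without people best fitted by false reports, so that the correlation cannot influence exclusions.

2. Align reports to the tap, retaining those near the other event. Cutting them could remove intermittent binding while leaving some errors behind.

3. Take baseline error means b and variances v, and set A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). This null model anchors every fit to the person's own precision.

4. Using those densities, model tap reports as (1 − p)fA + p·fO and beep reports as (1 − p)fO + p·fA. This captures shifts that need no perceptual change.

5. Fit causal inference to represent binding, leaving the prior c free. Approximate likelihoods with about 100,000 simulated pairs. For each, D = O − A − μ, V = vA + vO + s², L is the Normal(0, V) density at D, and q = cL/[cL + (1 − c)/T]. Integration gives A + D·vA/V and O − D·vO/V. Fit both probability matching, which chooses integrated over raw values with probability q, and model averaging, which blends them with weights q and 1 − q. Set s = 10 ms and T = 250 ms. Start at μ = 0, although our three delays permit freeing it.

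6. Compare each person's maximum-likelihood fits by AIC, treating differences under about 2.5 as ties. Confirm that simulations of our design recover parameters and models, because individual labels may be uncertain.

7. Send the scores with p, model labels and counts per model, and report both planned analyses. An association that depends on the false-report group should not be presented as an anatomical basis of binding, although those people may still have some binding.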